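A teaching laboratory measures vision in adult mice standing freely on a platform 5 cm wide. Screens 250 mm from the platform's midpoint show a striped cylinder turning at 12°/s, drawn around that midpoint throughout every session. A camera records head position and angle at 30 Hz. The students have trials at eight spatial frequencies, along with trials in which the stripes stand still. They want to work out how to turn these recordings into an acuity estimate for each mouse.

The cylinder stays centered on the platform, so the camera has no influence on the display. When a cylinder instead follows the head, rapid shifts can resemble looming and startle the mouse, whose reaction causes further shifts. That arrangement calls for deliberately slowed recentering. Here there are no shifts to slow, and ordinary scoring applies.

1. A mouse that sees the stripes tends to turn its head with them. Unwrap the head angle θ and calculate its velocity as v[t] = 30 × (θ[t] − θ[t−1]), in degrees per second.

2. Following is imperfect, so allow a tolerance around the signed stimulus velocity s[t]. Count a frame as following when |v[t] − s[t]| is at most 9°/s. Call the fraction of such frames F(f), where f is spatial frequency.

3. Spontaneous turns sometimes meet the same criterion. Score the still-stripe trials against the same stimulus velocity trace to obtain the chance fraction F0. The response attributable to stripe motion is then R(f) = F(f) − F0.

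4. As stripes become too fine to resolve, R falls toward zero. Very coarse stripes can also give weaker responses, so fit only the descending side, using R(f) = A/(1 + exp(k(f − f50))), where A is the upper level and k is a positive steepness.

5. At f = f50, the denominator equals 2 and the response is half its maximum. Report f50 as that mouse's acuity. For healthy C57BL/6 animals, expect a peak near 0.2 cycles/degree and a threshold near 0.4.

6. A head displaced by d from the center, with screens at distance D, sees spatial frequency altered by up to roughly d/D. A head above the platform's edge gives 25/250, or about 10%. Use the recorded positions to report the typical error alongside each estimate.

The students can analyze their existing recordings without changing the rig.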